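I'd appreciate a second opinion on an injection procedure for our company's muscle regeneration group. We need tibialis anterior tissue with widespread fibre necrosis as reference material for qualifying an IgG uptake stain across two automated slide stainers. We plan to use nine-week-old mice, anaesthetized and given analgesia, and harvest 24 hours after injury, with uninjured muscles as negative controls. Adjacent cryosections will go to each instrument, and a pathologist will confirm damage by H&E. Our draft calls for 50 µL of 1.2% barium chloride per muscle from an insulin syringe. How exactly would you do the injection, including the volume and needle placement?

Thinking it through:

The aim is a muscle with many permeable fibres that have had access to circulating IgG. Barium blocks potassium channels, causing depolarization, calcium overload and membrane breakdown, and 50 µL of a 1.2% solution is a conventional dose for the adult tibialis anterior. By 24 hours necrosis should be extensive and regeneration will not have replaced the fibres. Barium can also injure capillaries, but the resulting plasma leakage should help deliver IgG.

The volume is large relative to the muscle, so some will escape and may damage the neighbouring extensor digitorum longus. That matters little when the negative control comes from an uninjected limb. Absorbed barium can cause hypokalaemia and arrhythmia, but one injection delivers 0.6 mg, roughly 25 to 30 mg/kg, which is generally tolerated by this route at this age. Injecting only one leg avoids doubling that exposure. Patchy injury would complicate a regeneration measurement, but here adjacent sections give both stainers nearly the same fibres, and H&E confirms the damage. None of these concerns is likely to defeat the plan.

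Go ahead as usual with 50 µL of sterile 1.2% barium chloride in saline, using a 29 to 31 gauge insulin syringe. With anaesthesia and analgesia established, shave and clean the shin and hold the foot so that the muscle is gently extended. Enter just above the distal tendon, lateral to the tibial crest, with the bevel up at about 10 to 15 degrees. Advance along the long axis through the middle of the belly, stopping short of the knee. Inject steadily over 10 to 20 seconds while withdrawing, finish with the tip still inside the muscle, and pause for about ten seconds before removing it. The belly should swell evenly without a bleb under the skin. Recover the mouse with routine warming and monitoring, then harvest at 24 hours and section the mid-belly.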